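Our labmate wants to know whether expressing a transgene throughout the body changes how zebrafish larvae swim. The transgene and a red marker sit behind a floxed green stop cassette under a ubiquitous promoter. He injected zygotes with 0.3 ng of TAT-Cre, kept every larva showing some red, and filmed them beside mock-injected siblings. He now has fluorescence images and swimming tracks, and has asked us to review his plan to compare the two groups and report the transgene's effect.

Mosaic larvae show red too, and at 0.5 ng of this protein or less, few if any convert completely. His comparison could therefore miss a real swimming effect. Unlike protein made from mRNA, injected enzyme is never replenished, so it probably just runs short.

He should repeat with 1 ng, injecting 1 nL of 1 µg/µL into the cell. About two thirds of carriers should be healthy and fully switched, with heavy toxicity expected only at much higher doses. His locus is untested, so he should confirm even red and absent green on day four before analysing any tracks.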